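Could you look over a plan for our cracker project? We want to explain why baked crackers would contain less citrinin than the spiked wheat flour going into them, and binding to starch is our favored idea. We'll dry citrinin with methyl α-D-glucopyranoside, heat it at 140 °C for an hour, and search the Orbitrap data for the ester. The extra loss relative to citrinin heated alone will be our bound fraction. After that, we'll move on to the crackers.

The methyl glucoside is what I would change first. Dry heating with it increases citrinin loss, but you can expect at most traces of identifiable conjugates, and you can't call the missing portion bound. Starch itself gives detectable conjugates when handled as follows.

1. Combine 100 mg soluble starch, 100 µL water and 200 µL citrinin at 1 mg/mL in acetonitrile. Prepare starch-only and citrinin-only vials too.
2. Let them evaporate overnight, and heat them uncapped for 60 minutes at 140 °C.
3. Give one heated starch-only vial the same citrinin dose immediately before digestion. This tests whether the hot digestion makes conjugates. Leave another unspiked.
4. Add 2 mL water and 100 µL heat-stable α-amylase, and hold at 95 °C for 30 minutes.
5. Mix 200 µL cooled supernatant with 800 µL acetonitrile, spin at 15,000 g for 10 minutes, and dilute with water to 40% acetonitrile.
6. Run reversed-phase LC-MS with positive electrospray.

Change your search as well, since looking only for the intact ester would miss the main products. Calculate citrinin + sugar − H₂O − CO₂, which gives m/z 369.1544 for glucose and 531.2072 for a disaccharide. Accept peaks that fall within 5 ppm, elute ahead of citrinin, exceed twice the starch-only signal, and are missing from citrinin heated alone.

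Finding both mainly in the co-heated sample supports binding during heating. If the late-spiked vial looks similar, first try washing out free citrinin before digestion. If neither has peaks, check detection using 20 µg citrinin and 200 µg glucose, dried, sealed and heated at 160 °C for 10 minutes.

For the crackers, digest 1 g in 4 mL of 50 mM sodium acetate, pH 4.9, with 200 µL amylase at 95 °C for 30 minutes. Follow with 1 mg amyloglucosidase at 55 °C for 14–16 hours. Target 369 on a triple quadrupole and, lacking a conjugate standard, report semiquantitative amounts.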